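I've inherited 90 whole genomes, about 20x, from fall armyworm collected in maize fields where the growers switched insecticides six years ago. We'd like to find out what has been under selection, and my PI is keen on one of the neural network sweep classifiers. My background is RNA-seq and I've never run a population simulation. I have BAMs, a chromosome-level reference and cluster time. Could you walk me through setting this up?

I'd use diploS/HIC, which accepts unphased genotypes, alongside simpler scans. Allow several weeks, and run its worked example first.

1. Call variants jointly with GATK or bcftools. Mask repeats and abnormal depth, but keep rare alleles, which the statistics need.
2. Check PCA and relatedness with PLINK. Separate corn and rice strains if both occur, drop close relatives and treat the Z chromosome separately.
3. Scan diversity, Tajima's D and G12, which suits recent sweeps in unphased data.
4. Fit a demographic history with dadi or moments, since bottlenecks mimic sweeps.
5. Simulate that history with discoal, starting with 2,000 examples per class (hard, soft, linked to each, and neutral). Match your sample size and masking, and vary mutation and recombination rates. Separately simulate strong, incomplete sweeps (final frequencies 0.20 to 0.99), since six years is only dozens of generations.
6. Train, check the confusion matrix on fresh simulations, and test false positives under other demographies before scanning your data. Classifiers trained on completed sweeps can mistake partial hard sweeps for flanks and call them linked. This may not hold everywhere, so test your incomplete sweeps. If they're missed, add partial hard, partial soft and a linked class for each, as partialS/HIC does (phase your genotypes first).
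7. Prioritise hits supported by several methods, checking insecticide targets and P450 clusters. Inspect read depth before masking too, because resistance often involves duplications.

Time a small simulation batch first, as large insect populations are expensive to simulate. If the classifier validates poorly, rely on G12 and SweepFinder2. Linking any sweep to the switch will need earlier samples, differently treated populations or resistance assays.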